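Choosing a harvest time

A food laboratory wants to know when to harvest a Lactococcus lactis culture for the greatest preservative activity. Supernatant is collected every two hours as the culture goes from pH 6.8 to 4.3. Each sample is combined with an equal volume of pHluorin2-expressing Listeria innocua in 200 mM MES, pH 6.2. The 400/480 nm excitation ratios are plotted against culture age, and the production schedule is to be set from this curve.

Lactic acid accumulates along with the product, so the measurement is least dependable in the late samples. Near pH 4 to 4.5, supernatant with roughly 100 mM lactate can weaken the fluorescence and abolish both excitation peaks, even after mixing with strong buffer. A ratio can still be calculated, but it may invent activity or conceal it. Either error can shift the apparent best harvest time.

The analyst therefore adjusts all samples to pH 6.2 with NaOH before the 30-minute incubation. Emission at 520 nm is measured after excitation at 400, 440 and 480 nm, and the curvature is calculated:

a = (F400 − 2 × F440 + F480)/3200.

Only wells with positive a retain the trough and belong on the curve. The rest need a pH check and a repeat, however ordinary their ratios appear. Valid ratios are scaled between sterile medium, taken as 100% intact, and 10 µg/mL nisin, taken as 0%. The lowest value suggests the harvest time, and samples tied near zero are separated by dilution.

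How often spectra collapse is not established. Scanning cells exposed to one late sample, both raw and neutralized, shows whether it happens in a given system.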